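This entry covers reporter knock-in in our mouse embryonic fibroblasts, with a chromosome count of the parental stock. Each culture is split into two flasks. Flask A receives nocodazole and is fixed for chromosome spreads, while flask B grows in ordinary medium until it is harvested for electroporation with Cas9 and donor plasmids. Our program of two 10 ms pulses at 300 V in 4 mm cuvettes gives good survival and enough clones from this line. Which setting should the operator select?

Select the usual 300 V program.

1. Confirm which flask supplies the cuvette. Fibroblasts become vulnerable when they themselves spend the night in nocodazole. The usual pulse can then kill most of them, and 250 V after a 15-hour arrest is the better starting point. Here only flask A meets the drug, and those cells are never pulsed.
2. Pulse flask B as usual, because its cells are in the condition for which the program was chosen. Lowering the voltage could reduce DNA delivery needlessly.
3. Count live cells the next day against an equally seeded, unpulsed sample. Reports on nocodazole and electroporation are mixed, so your own counts are the best check of any setting.
4. Keep the present workflow, since it supplies enough clones. Pretreatment would add little. Nocodazole in the cuvette may raise apparent knock-in about fourfold, but that rests on one reporter system and would need checking against DMSO.
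5. Score editing after about ten days and sequence PCR products from both junctions, because resistance alone does not establish correct insertion.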